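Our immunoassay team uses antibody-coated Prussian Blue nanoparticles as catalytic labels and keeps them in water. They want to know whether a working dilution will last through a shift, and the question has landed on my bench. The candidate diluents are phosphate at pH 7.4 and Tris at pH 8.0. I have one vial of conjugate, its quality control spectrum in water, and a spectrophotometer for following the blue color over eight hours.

What should count as undegraded label? The quality control spectrum is tempting, but this pigment's color depends on pH. Going from water to pH 7.4 can take about a fifth off the peak in seconds and move it to a shorter wavelength. That is a reversible equilibrium, and I would be reporting it as spoiled reagent.

So each tube gets its own baseline in its own diluent, read within a minute of mixing. Tris cannot borrow the phosphate value. I will blank with the matching diluent at working temperature, hold the wavelength at 690 nm, monitor pH, and report 100 × current absorbance / baseline absorbance.

Breakdown may be quicker at pH 8.0, so I will read repeatedly at the start and extrapolate to the moment of mixing if necessary. I do not know the size of the shift for this conjugate. To check its reversibility, I can return a fresh aliquot to the stock's pH and look for the original spectrum, allowing for added volume. Catalytic activity will need its own test.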